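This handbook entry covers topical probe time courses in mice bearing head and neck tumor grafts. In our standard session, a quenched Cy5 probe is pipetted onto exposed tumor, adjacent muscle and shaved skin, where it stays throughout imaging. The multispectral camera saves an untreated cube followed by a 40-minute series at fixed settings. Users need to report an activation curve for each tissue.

The recorded light mixes background with emission from both activated and still-quenched probe. Fitting just one dye spectrum counts most of the latter as activation and weakens tumor contrast.

1. Extract autofluorescence and bare-stage spectra from each animal's untreated cube, because backgrounds vary.
2. Sample intact probe on skin immediately after pipetting. This is the essential addition, since its spectrum may be shifted. Tumor activates too quickly to serve here.
3. Sample activated probe on tumor at its maximum, near 30 minutes, to capture tissue binding and optics.
4. Subtract matching autofluorescence from both probe references so that they represent probe alone.
5. Unmix the series with all four spectra and nonnegative weights. Unlike first-frame subtraction, this allows intact probe to pool or drain.
6. Report summed activated signal, less its untreated value, per treated area to make animals more comparable.
7. Check that skin stays low and an inhibitor reduces tumor signal, because solvent can also shift spectra.
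8. Refit without the intact reference to gauge its effect, as supporting evidence is narrow. If the probe spectra match or their weights seesaw, revert to one spectrum with baseline subtraction and an inhibitor control.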